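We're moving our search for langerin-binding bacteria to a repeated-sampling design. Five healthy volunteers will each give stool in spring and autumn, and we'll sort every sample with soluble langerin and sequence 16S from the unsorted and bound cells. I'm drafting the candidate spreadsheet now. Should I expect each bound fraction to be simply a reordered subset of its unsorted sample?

No. Be ready for variants undetected before sorting, some recurring across volunteers. They may look like contaminants, yet matching strains can bind: a strain of the nasal commensal *Corynebacterium accolens* binds langerin.

Give recurring newcomers their own sheet, with no enrichment ratio, because the denominator is unmeasured. Grow each matching species separately and measure langerin staining in calcium-containing buffer. The answer applies to that culture and doesn't establish what was sorted or what your volunteers carry. Keep strains whose staining is blocked by 20 µg/mL mannan and, in another tube, 10 mM EGTA.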